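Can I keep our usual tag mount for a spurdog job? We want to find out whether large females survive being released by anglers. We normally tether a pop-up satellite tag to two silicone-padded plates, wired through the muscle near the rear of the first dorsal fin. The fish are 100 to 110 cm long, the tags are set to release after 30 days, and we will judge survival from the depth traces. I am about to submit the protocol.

Yes, keep it. That mount becomes a problem on long deployments, because wires held only by muscle can gradually migrate out and shed the tag at about six to seven months. For a year's tracking, you would move the plates forward and pass the front wire through the cartilage at the base of the first dorsal spine. Your tags release after 30 days, well within the time that muscle normally holds. Fit the plates in your usual position, let the tag trail clear of the fin, and assess survival as planned.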